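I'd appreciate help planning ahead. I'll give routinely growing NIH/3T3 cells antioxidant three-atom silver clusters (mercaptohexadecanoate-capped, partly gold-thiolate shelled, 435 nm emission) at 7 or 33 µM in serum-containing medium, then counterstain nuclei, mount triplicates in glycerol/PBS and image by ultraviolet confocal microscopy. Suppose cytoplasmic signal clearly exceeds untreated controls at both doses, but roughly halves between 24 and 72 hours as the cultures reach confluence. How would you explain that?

My first thought is that reading fluorescence as an amount of label works best for stable dyes in cells that aren't dividing. It assumes constant brightness per molecule and a constant number of cells sharing the label. Do those hold here?

Brightness could fall if reactive oxygen species oxidised the partly exposed silver, which is conceivable for an antioxidant cluster. But that would have to extinguish about half the emitters in two days. These are unstressed cells with a reducing, glutathione-rich cytoplasm and efficient peroxide removal, and the clusters have thiolate and gold protection. A similar fractional loss at doses almost fivefold apart also argues against a limited oxidant supply consuming them. I'd expect only a minor contribution.

Constant cell number clearly doesn't hold. NIH/3T3 cells double roughly daily, so 48 hours could dilute an initial load about fourfold. Slowing at confluence and continued uptake would readily soften that to twofold.

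I would explain the halving mainly as dilution of internalised clusters by cell division, perhaps with some exocytosis. To confirm it, I'd compare integrated, background-subtracted signal per cell with nuclear counts at identical settings. Signal per cell multiplied by cell number should hold steady or rise.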